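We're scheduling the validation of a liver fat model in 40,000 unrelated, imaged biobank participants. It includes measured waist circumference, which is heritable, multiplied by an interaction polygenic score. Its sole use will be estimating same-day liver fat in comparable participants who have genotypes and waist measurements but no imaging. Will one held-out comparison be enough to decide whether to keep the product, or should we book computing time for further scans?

Your product uses a trait that the outcome may influence, and such a term can predict well because it has the outcome folded into it. If liver fat modifies genetic effects on waist size, your coefficient could be positive even though waist size modifies nothing. That would mislead anyone claiming a direction.

You only want accurate estimates, however. Information about liver fat that reaches you through the waist is still information, and it will be equally available in the people to whom you apply the model. Whichever way the interaction runs, your decision is the same.

There's no need to book further scans. Keep measured waist in the product, fit the scores and both models without touching the held-out set, and retain the term if it usefully reduces prediction error there.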